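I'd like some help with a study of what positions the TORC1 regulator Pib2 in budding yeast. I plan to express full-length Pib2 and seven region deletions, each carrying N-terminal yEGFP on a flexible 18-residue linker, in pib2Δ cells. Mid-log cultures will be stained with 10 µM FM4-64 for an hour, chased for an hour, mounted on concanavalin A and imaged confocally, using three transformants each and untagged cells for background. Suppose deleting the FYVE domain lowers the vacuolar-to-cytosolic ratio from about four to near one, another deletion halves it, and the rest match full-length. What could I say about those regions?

Let's start with what the ratio measures. FM4-64, after an hour's chase, outlines the vacuolar membrane independently of Pib2, so we can measure GFP there even when a variant shows no rim. Four means clear enrichment, and one means essentially none. A FYVE domain typically binds PI3P, which is found on endosomal and vacuolar membranes, so the result makes mechanistic sense.

Could we get that drop without changing targeting? If a deletion caused the fusion to be clipped, free GFP would fill the cytosol. To take us from four to about one, though, most of the fluorescence would have to come from fragments. That is possible, but less likely than loss of a membrane anchor, especially when the same tag and linker tolerate five other deletions. Expression differences are similar. A background-subtracted ratio largely cancels abundance, unless the signal approaches autofluorescence or overexpression saturates binding sites. Our untagged cells and whole-cell intensities let us see both extremes, and an anti-GFP blot would firm up the intermediate case.

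We might also wonder whether the tag distorts localization. But our full-length fusion reaches the expected membrane, and every variant carries the same tag, so it is an unlikely source of these differences.

So we can say that the FYVE domain is required for detectable vacuolar enrichment of Pib2 in mid-log cells, and that the second region contributes without being essential. Its ratio of about two still shows targeting, perhaps with a stabilizing partner contact lost. The other five regions are individually dispensable under these conditions, although they could act redundantly or matter for TORC1 signalling. We have not yet shown that the FYVE domain is sufficient, or identified what either region binds.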